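**Handout: before choosing a sample size**

Printed vector arrays are designed to give each small island of cells a single gene construct. Rinsing just before or after adding the cells can put constructs on the wrong islands, possibly because moving liquid carries loose vector or cells across the gaps.

Hydrogel microneedles are meant to swell in skin and pass a drug inward. Under a liquid reservoir, a patch held by a loose weight can lift out. Some replicates then deliver nothing, whatever the drug's properties. In both methods, the readout assumes that something stayed where it was put.

**Exercise**

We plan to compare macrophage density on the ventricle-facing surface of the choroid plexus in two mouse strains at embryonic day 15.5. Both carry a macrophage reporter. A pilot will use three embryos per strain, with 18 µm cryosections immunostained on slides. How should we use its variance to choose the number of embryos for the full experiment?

**Solution**

The variance describes embryos only if these exposed cells stay put through every solution. When weakly anchored objects shift, handling adds both scatter and bias, and replication cannot remove the bias.

The plexus corresponds to the skin, and its macrophages to the patch. They might also resettle elsewhere, like the vector. Cryosections do lose and displace macrophages from the neighbouring ventricular wall. The plexus at this age is only a suspect, but similar losses would lower its counts and could have us buying extra animals to measure a processing error.

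Validate the preparation first. The microneedles can be clamped, whereas cells need a permeable cover. Cut 500 µm vibratome slices from agarose-embedded brains with closed ventricles, and re-embed each in agarose before immunostaining. On the wall, this keeps density and position close to living values. Image the same plexus fields by reporter before and after staining, which should show unchanged cells. If it does, calculate sample size from the between-embryo variance in these slices.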